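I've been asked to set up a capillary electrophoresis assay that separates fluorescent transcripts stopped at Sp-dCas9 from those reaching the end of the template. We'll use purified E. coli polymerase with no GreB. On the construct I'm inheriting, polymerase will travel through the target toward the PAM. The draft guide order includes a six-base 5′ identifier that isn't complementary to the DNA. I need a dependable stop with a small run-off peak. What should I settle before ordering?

The identifier should come off the guide. I could easily have treated it as a harmless label, but my polymerase arrives on the PAM-distal side, and an unpaired six-base tail lets more enzyme through from there. It might help peel the guide off the DNA as polymerase pushes in, or it might partly collapse the hybrid beforehand. Neither idea has been tested, and my order would be the same under both.

Next I'll ask whether we can turn the target around. Meeting the PAM first gives an almost complete stop, with no detectable penalty from such a tail.

If the construct is fixed, a plain guide may not be enough, since it passes roughly 40%. I'll also order a version with an inverted repeat. To design it, I take the plain guide's first seven bases, write their reverse complement, and attach that to the 5′ end. Six would also do. This reduces passage to around a tenth without GreB, probably because the addition pairs with the displaced strand and spans the bubble. The tail and repeat effects are established with this polymerase at only one target, so I'll measure both guides on ours.

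If someone needs the identifier, it joins the comparison:

1. I'll run replicate single-round reactions with equal dCas9 occupancy and transcription time, all without GreB.
2. I'll include a no-dCas9 reaction and a PAM-proximal control. If the latter leaks badly, I'll look at binding first.
3. I'll compare run-off peak areas against the no-dCas9 value.

If the identifier raises only the PAM-distal peak, it goes, although that result won't tell me why it hurts. If neither tagged nor plain guide blocks, I've learned nothing about it. It can stay if the two agree within our tolerance and both clearly block. For the smallest run-off peak, I'll adopt the repeat guide once it beats the plain one.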